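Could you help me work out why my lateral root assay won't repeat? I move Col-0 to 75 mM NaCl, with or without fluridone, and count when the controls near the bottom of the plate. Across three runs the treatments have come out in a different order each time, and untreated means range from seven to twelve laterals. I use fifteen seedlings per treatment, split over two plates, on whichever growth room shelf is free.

My best bet is that shelf and plate differences are swamping the treatment effect. Light and temperature both alter branching, and two plates give you only two replicates. Use one shelf and five or six plates of five seedlings per treatment, shuffled daily, then analyse plate means with run as a block.

Your endpoint also drifts, and one day can add several laterals. Fluridone can also add laterals on pre-existing root while suppressing them on new growth, so its ranking by totals may shift with time. Transfer size-matched seedlings at five days, mark the tips, and count above and below the mark separately, exactly four and six days later. Keep agar volume constant and use fresh fluridone aliquots.

Check your old data first. Disagreement between duplicate plates suggests position or drying, while control means that track counting day suggest timing. If rankings within each zone still shuffle after standardising, the treatments may barely differ, so try 50, 100 and 125 mM NaCl to find a clearer response.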